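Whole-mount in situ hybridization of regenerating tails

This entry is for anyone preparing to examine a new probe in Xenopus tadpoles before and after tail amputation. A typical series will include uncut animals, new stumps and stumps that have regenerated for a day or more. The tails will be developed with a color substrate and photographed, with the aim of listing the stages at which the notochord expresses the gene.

1. Fix one-day tails, then remove the healed tip from half. Conditions that stain a new stump can miss scarce transcripts in healed notochord, so an ordinary time course can suggest a false shutdown. The evidence is qualitative, from two genes, and this pairing checks your probe in tails of the same age.
2. Cut some uncut animals' tails after fixation too. Their notochords can be blank, even under conditions that suit healed tails.
3. Include tails fixed straight after amputation, because they show whether the run worked.
4. Process every group normally with antisense and sense probes. Staining seen with both is background.
5. Make any timing changes on healed tails, since fresh cuts can stain under conditions that fail later. Extend the sense controls equally so that added background is visible.
6. Decide from the one-day pair. If both stain specifically, keep the protocol. If both are faint, try longer development first, allowing for low expression or real decline. If only the recut half stains specifically, access is limiting, so open samples after fixation or permeabilize them more.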